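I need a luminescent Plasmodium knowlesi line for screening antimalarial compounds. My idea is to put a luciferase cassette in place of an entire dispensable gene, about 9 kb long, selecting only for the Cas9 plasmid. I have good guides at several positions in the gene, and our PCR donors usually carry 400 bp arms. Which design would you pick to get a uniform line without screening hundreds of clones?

Pick the most central guide and extend both arms to 800 bp. They will sit about 4.5 kb from the cut. In P. knowlesi, the edited share of survivors falls only gradually with distance, but your usual arms become unreliable this far out. Longer ones recover much of the loss. Roughly half edited is a reasonable planning figure, although it comes from one locus and yours may differ. Since a glowing culture will still be mixed, clone it, and screen compounds with a clone that has integrated luciferase and lost the original gene.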